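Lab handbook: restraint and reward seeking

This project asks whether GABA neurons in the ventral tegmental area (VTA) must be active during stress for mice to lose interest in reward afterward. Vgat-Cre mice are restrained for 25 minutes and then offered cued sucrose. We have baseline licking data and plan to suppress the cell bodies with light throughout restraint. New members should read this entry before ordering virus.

1. Order Cre-dependent AAV5-eNpHR3.0. It can suppress these neurons for half an hour, whereas eArch3.0, despite its large currents, can fade within a minute and produce a false negative.

2. Inject about 0.5 µL per site bilaterally, then wait at least four weeks for expression.

3. Deliver continuous 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Illuminate fluorophore-only controls identically, because light heats tissue.

4. In optrode pilots, give one-second pulses ten seconds apart. Keep units whose decrease beats 95% of shuffled on/off differences. This shows responsiveness only.

5. Record all 25 illuminated minutes, because support for this opsin choice is limited and other labs' results are mixed. Compute 100 × light-on rate / light-off rate in bins of seconds for the first minute, then minutes. Take both rates under restraint, since stress changes firing.

6. Compare each bin with 100% using Bonferroni-corrected one-sample tests. Late suppression should resemble early suppression, as drift toward 100% means escape.

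7. Keep recording through the sucrose test, because chloride loading and rebound could affect licking.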